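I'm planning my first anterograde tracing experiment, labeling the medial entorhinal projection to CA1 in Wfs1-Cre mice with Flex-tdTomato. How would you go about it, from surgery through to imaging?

I'd inject a small volume unilaterally into dorsal MEC and cut sagittal sections three to four weeks later. Pilot the coordinates in two or three adults, plus a Cre-negative littermate to check for leak.

1. Use freshly thawed AAV5 or AAV8 Flex-tdTomato at about 2 to 5 × 10¹² vg/mL. AAV1 works but can cross synapses.
2. Under isoflurane with your approved analgesia, level the skull. Start near AP −4.85, ML 3.45 and DV −3.3 mm from bregma, drilling carefully near the transverse sinus. Watch the depth, since Wfs1 cells about 0.4 mm deeper may also project to the dentate.
3. Deliver 150 to 200 nL at 50 nL/min through a glass pipette, then wait ten minutes before withdrawing.
4. Perfuse with PBS and 4% PFA, postfix overnight, sink in 30% sucrose and cut at 40 to 50 µm.
5. Counterstain with DAPI and stain one series for Wfs1. Add anti-RFP if axons are faint.
6. Tile at 10x, then take confocal stacks at 40x, setting exposure separately for somata and axons.

Expect islands of layer II cells and a thin axon band in CA1 stratum lacunosum, bordering radiatum. If the dentate molecular layer is strongly labeled, check the injection site. If the red cells are Wfs1-positive and extend ventrally, go shallower. Many Wfs1-negative red cells suggest leak into stellate cells, so lower the titer. CA1 pyramidal cells also express Wfs1, so if they turn red, inject less or move posteriorly.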